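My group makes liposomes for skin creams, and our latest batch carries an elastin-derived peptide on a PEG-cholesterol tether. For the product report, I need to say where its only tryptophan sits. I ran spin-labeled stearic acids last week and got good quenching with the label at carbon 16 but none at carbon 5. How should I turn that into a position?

Most people would pick the stronger quencher and put the tryptophan near carbon 16. However, that label can reach surface residues, probably by snorkeling to the interface, and buried residues usually respond to both probes. Your result therefore supplies no depth.

The deciding measurement is an acrylamide titration with and without liposomes. Excite at 290 nm and plot unquenched over quenched intensity against acrylamide concentration. The slope is Ksv. Include untagged peptide, since modest decreases occur even without binding.

Next, overlay the emission spectra. A collapsed Ksv with brighter, blue-shifted emission supports burial. A largely preserved Ksv with a maximum around 350 nm indicates exposure.

Then rule out peptide that is simply floating free. Stain the liposomes with di-8-ANEPPS and look for a saturating change in the 455/525 nm excitation ratio, read at 670 nm, as you add peptide.

If it is bound and exposed, report tryptophan at the headgroup surface. The snorkeling explanation has only indirect support, so also check that your carbon 5 probe was incorporated.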